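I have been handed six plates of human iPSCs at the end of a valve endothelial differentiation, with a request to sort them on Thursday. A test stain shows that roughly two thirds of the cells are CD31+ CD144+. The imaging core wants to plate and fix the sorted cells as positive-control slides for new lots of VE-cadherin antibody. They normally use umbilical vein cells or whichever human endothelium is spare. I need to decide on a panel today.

Double-positive cells appear in these cultures as mesodermal progenitors take on endothelial fates. Some become endocardial or valve-like and others become vascular, even under a valve protocol. Both kinds display CD31 and CD144, so my test stain counts them together.

Would that hurt here? It would if someone wanted an endocardial expression profile or a valve-specific response, because the vascular cells would add their own signal and dilute the one of interest. I would then stain live cells for LEPR and CLDN5 with antibodies against extracellular epitopes, and collect the CD144+ LEPR+ CLDN5− fraction. I would avoid selecting on NPR3, which marks chamber endocardium and misses valve endothelium.

But the core uses umbilical vein cells for this same job. All they need is VE-cadherin at cell junctions, and VE-cadherin is CD144, the very protein I am sorting on. A vascular cell makes as good a control as an endocardial one. Splitting them would cost two more antibodies and throw away usable cells, so the ordinary sort is right.

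This is my plan for Thursday.

1. I will dissociate gently to preserve CD144, filter the suspension and keep it cold.
2. I will stain for viability, CD31 and CD144, and prepare single-stain and fluorescence-minus-one controls.
3. I will gate live singlets and collect the entire double-positive population into medium.
4. I will rerun a small aliquot to check that the non-endothelial cells have been removed.
5. I will plate the cells on coated chamber slides and let them reach confluence, so that junctions form before fixation.

The label will read "human iPSC-derived endothelium, CD31+ CD144+", since that is what the sort establishes.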